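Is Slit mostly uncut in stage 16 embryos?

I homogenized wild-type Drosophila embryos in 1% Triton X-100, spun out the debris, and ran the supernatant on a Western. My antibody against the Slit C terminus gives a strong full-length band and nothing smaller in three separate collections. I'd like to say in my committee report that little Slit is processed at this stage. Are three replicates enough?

You loaded only the Triton supernatant, so any fragment bound to insoluble matrix left with the debris. More replicates cannot turn that missing band into a measure of cleavage.

Labs disagree here, for unknown reasons. The C-terminal fragment may be clear near 80 kDa without treatment, or scarce until collagenase reveals it near 40 kDa. Check both positions in your own samples, then probe for the roughly 150 kDa N-terminal fragment, which by itself indicates cleavage.

If both positions stay empty, do this before blaming degradation or lack of processing:

1. Dissociate about 75 embryos in 500 µL of M3 medium with about six loose Dounce strokes, without twisting.
2. Spin at 4,000 × g for five minutes and save the medium.
3. Wash the cells, resuspend in 20 µL of PBS, and add 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature. Include an enzyme-free sample.
4. Spin for seven minutes, then blot the medium, supernatants and lysed pellets, plus a hot SDS extract of your Triton debris.

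A digestion-dependent band is consistent with matrix retention, provided collagenase doesn't create it from soluble full-length Slit.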